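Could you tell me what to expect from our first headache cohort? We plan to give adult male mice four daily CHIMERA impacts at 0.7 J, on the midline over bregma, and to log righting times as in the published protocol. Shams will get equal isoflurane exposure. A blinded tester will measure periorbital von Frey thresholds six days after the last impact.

Repeated anesthesia is the obvious concern, but your shams share it, so it won't explain a difference between groups.

You are borrowing a result along with a recipe. That can fail when the strength of a stimulus is copied but its location changes, because one response may survive the move while another disappears. In this model, hits about 5 mm ahead of bregma delay righting as usual, yet leave facial thresholds near sham. A prediction borrowed from bregma work would then be far too large.

That error requires a different site, and yours is bregma itself. Your sex, energy, schedule and test day also match the conditions under which allodynia develops. Expect righting to take roughly 50 seconds longer than in shams, and expect a clear fall in periorbital threshold. About 0.8 g is a reasonable guide, though the evidence for that size is thin. Run the cohort as written.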